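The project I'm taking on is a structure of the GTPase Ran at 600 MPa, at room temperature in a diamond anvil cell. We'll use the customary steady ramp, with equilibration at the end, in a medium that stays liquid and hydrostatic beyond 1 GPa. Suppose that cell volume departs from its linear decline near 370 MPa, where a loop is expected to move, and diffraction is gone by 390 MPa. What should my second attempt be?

Shear from a solidifying medium would be the standard suspect, but ours is liquid far above these pressures. More telling is that order would be disappearing just where the molecules begin to adopt another shape. An array can survive that if its members convert together. They probably need many hours to manage it, and a quick ascent would leave them mismatched.

In my case the bend in the volume plot would mark the start of conversion, and the final equilibration would arrive after the damage. Writing down 390 MPa as Ran's limit might cost us a perfectly attainable structure. The moved loop might instead be incompatible with the packing, and a single failed ramp can't distinguish those explanations.

The one lead I have is Ras, whose crystals get through a similar barrier after an overnight stay well beneath it. That is thin support for Ran, but more than I have for inching across or waiting longer at the end.

My second attempt will therefore stop a new crystal at about 260 MPa, borrowing the two-thirds ratio from Ras, provided that this is still on the straight part of the plot. It will stay there for 12–16 hours, whether or not the spots dim. Then I'll confirm the pressure and step up to 600 MPa. If the idea applies, diffraction should persist past 390 MPa. Otherwise I'll try a longer stay or another holding pressure.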